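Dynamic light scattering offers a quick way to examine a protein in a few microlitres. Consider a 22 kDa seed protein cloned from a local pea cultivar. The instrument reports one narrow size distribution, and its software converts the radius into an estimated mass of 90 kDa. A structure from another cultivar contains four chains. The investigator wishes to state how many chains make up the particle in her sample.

The software infers mass from diffusion by assuming a typical globular shape. Elongated particles therefore read high and compact ones low, while neighbouring oligomers merge into one distribution. A value near four subunits can thus agree with the structure and still be wrong.

Begin by comparing the cultivars' sequences, especially their cysteines, since even one substitution can alter assembly. Run SDS-PAGE with and without reductant. A dimer band that disappears on reduction may be the building block of something larger.

Next, weigh the individual species. Native mass spectrometry works at roughly 0.2–40 µM in volatile buffer. Mass photometry provides a second method near 100 nM, although it would miss the free 22 kDa chain. Use several concentrations and times after dilution, with and without DTT if disulfides were found. Shifting proportions indicate equilibrium, whereas fixed proportions of coexisting species suggest trapping.

Compare the methods at similar concentrations, and report each species with its cultivar, buffer, concentration and redox state. The protein may indeed be a tetramer, but the radius alone leaves that provisional.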